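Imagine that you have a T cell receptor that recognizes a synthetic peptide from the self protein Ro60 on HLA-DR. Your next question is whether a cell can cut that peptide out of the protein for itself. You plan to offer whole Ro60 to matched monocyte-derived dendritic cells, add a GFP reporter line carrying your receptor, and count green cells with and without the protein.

Run monocytes or blood mononuclear cells beside your dendritic cells, and judge processing on presenters that stay quiet until loaded. Supply Ro60 as immune complexes with patient IgG, which takes far less antigen than free protein. Look for a rise above unloaded cells, unrelated complexes and Ro60 with healthy IgG, and confirm that anti-HLA-DR blocks it while its isotype does not.

You take this trouble because a Ro60 reporter can light up strongly on dendritic cells given nothing at all. Demand a further rise there, and you may throw away a good receptor.

Why does it light up? Perhaps the cells display a piece of their own Ro60, but that is unproven. The receptor might see another peptide, or a donor HLA-DR molecule that the patient lacks. Anti-HLA-DR blocks the response, as it would in all three cases.

Your procedure is the same whichever is true. With a low baseline, use the dendritic cells. With a high, blockable one, keep your peptide-confirmed receptor and use a quiet presenter, trying another matched donor if you find none.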